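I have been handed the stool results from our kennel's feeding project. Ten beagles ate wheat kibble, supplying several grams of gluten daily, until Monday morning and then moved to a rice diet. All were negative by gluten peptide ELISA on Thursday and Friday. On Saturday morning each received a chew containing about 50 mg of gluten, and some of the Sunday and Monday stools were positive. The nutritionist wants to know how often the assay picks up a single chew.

Those positives came only six and seven days after the last wheat meal. In people, gram doses can reappear in stool a week or more later, after several negative days, at concentrations resembling a fresh small dose. I therefore cannot take Thursday and Friday as proof that the kibble had cleared.

I will time each positive from both foods, borrowing windows of 0.5 to at least 8 days for the kibble and 0.5–3 days for the chew. Sunday and Monday sit inside both, so every positive dog becomes "indeterminate, possible carryover". I can give the rate with those dogs counted as detected and then as undetected, but the second figure is zero. The nutritionist needs to hear that this schedule cannot isolate the chew.

My windows rest on thin human evidence, and dogs may differ. For the repeat, I will ask for two weeks on rice, a cautious guess, plus negative stools. Some dogs will meet those conditions, get no chew and be sampled alongside the rest, showing whether kibble peptides still turn up.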